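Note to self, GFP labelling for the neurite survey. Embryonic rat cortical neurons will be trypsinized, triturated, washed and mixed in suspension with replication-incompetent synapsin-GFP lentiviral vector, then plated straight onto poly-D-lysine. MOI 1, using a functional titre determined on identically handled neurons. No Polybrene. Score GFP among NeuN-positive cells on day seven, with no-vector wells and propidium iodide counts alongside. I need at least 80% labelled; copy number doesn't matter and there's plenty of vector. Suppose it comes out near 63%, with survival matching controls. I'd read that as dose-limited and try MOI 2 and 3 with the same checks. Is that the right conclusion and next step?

At an MOI of 1, randomly distributed transduction events leave about 37% of cells with none, so 63% labelled is what a properly working experiment should give. That calculation assumes that particles act independently, that cells are about equally accessible and susceptible, and that the titre counts units that work on these particular cells.

The last assumption often fails when a titre from a permissive cell line is applied to neurons. Here it comes from identically handled neurons, so any loss of entry from trypsinization or from omitting Polybrene is already included. Mixing a washed suspension gives the cells about as even an exposure as is practical. Lentivirus does not need dividing cells, and a replication-incompetent vector cannot spread and distort the count. Glia could depress the apparent efficiency of a synapsin construct, but scoring among NeuN-positive cells removes them from the denominator. Seven days is normally enough for visible expression, and the no-vector wells establish the background. Selective death of transduced neurons is also a poor explanation if survival matches controls.

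A resistant subset of neurons remains possible, since one dose cannot establish the shape of a curve. However, a result that lands on the prediction gives no reason to suspect one, and the proposed higher doses would reveal a plateau anyway. The same arithmetic predicts about 86% at MOI 2 and 95% at MOI 3, with 80% reached near 1.6. Modest variation in susceptibility would pull those figures down somewhat, which makes it sensible to include both doses. More neurons will carry multiple copies, but that does not matter for this survey, and any toxicity from the extra vector is covered by the survival comparison already planned.

Reading 63% as dose-limited is sound. Go on to MOI 2 and 3 with the same checks, and use the lower dose that comfortably clears 80% with survival intact.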